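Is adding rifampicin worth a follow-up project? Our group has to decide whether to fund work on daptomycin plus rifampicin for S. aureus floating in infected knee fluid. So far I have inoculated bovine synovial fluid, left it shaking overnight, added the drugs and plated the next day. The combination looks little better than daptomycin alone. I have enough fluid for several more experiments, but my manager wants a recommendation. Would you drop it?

Best answer: Not yet. Overnight growth probably means you tested visible clumps. Joint fluid can also contain microscopic aggregates, which may respond differently. Dosing time selects the size, so compare your regimens against both.

1. Define your targets. Inspect whole patient aspirates for clumps, then stain with SYTO 9 and measure each aggregate's widest span by confocal microscopy. Without aspirates, use 5–30 µm for the microscopic arm. That range rests on thin evidence and is not a clinical limit.

2. Pilot each isolate and fluid lot in your final vessel at 10^5 CFU/ml, 37°C and 200 rpm. Expect microscopic aggregates around 6 hours and visible clumps by around 9. Results elsewhere are mixed, with clumping sometimes within 1–2 hours, so image before, at and after 6 hours.

3. Dose by size, which is the step that matters most. Treat one arm when most cells are in 5–30 µm aggregates and nothing is visible, restarting it with a shorter incubation if clumps appear. Treat the other once you see clumps. Add an equal volume of double-strength drug in synovial fluid directly. Never define readiness by poor killing, because that predetermines your answer.

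4. Count parallel wells at dosing. Disperse with 5 minutes of bath sonication and 30 minutes of proteinase K (100 µg/ml, 37°C). Verify dispersal by Gram stain, and cross-check counts against a resazurin standard curve.

5. Include broth and synovial fluid dosed at inoculation, matching their inocula to those counts. The latter models prophylaxis, while preformed aggregates model treatment.

6. After 24 hours, centrifuge the plates and read MICs. Disperse again and plate to find the concentration leaving no more than 0.1% of the load at dosing.

Expect considerable tolerance even in the microscopic arm. If rifampicin adds nothing at either size, you have better grounds to drop it. If it helps at only one, limit your proposal accordingly. Biofilm attached to implants needs a separate assay.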